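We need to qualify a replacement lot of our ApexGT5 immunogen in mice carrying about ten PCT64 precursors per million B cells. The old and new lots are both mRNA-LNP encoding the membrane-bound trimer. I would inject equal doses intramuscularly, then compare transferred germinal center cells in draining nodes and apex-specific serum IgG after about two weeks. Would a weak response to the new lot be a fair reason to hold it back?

**Accepted answer:** Yes, provided the old lot responds normally in the same experiment.

Muscle injection does mislead in this model when the immunogen is soluble ApexGT5 protein in Sigma adjuvant. With precursors this scarce, that formulation gives little priming intramuscularly even though the same dose works intraperitoneally. Someone asking whether such a protein is active should use the intraperitoneal route and look in the spleen.

Both of your lots, however, are mRNA-LNP encoding membrane-bound trimer, and that format primes well from muscle. You already have a working route, and changing it for either lot would mix up delivery with lot quality.

Randomize recipients from the same cell transfer between the lots, and include a buffer control. Keep the dose, volume, injection site and harvest day identical, and collect the same nodes from every mouse. If the reference lot also fails, look into the transfer and the assay. If it works and the replacement is clearly weaker, hold the replacement back. Go ahead with your intramuscular comparison.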